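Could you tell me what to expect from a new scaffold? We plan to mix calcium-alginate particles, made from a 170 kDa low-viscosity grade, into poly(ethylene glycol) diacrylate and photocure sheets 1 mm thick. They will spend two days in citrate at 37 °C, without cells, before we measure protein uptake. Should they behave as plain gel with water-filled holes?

Possibly not, because your plan needs something large to travel through an intact solid. Whenever a treatment depends on such a passage, it can work perfectly in the open and achieve little in an enclosed space. Antibiotics can seem useless against bacteria inside implanted catheter pieces, for instance, probably because plugs of tissue keep the drug out.

Your barrier is the cured gel, and the traffic is outward. Citrate takes away calcium, but the alginate chains still have to escape. Any that stay could bind positively charged proteins, and you would credit that uptake to the scaffold.

In crosslinked gelatin methacryloyl (GelMA), 170 kDa alginate can remain after two days of citrate, probably held by the network, while chains of about 16 kDa can clear from small 1 mm discs. Labs differ on this, and for your polymer it is only a suspicion.

To test it, stir 20 mg/mL alginate at 80 °C for three days, covered, then dialyze at a 3.5 kDa cutoff and freeze-dry. Make pilot sheets with fluorescein-labeled alginate, both heated and unheated, and image their centers before and after leaching. Measure uptake only with a preparation whose signal disappears.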